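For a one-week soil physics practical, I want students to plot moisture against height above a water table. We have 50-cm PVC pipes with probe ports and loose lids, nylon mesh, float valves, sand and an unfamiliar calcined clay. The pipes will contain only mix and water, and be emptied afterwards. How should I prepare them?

Best answer: People usually worry about evaporation distorting the profile, but your lids will keep that small.

Your materials resemble a setup in which sound plumbing can conceal poor growing conditions. Soybean in unlined, wick-watered PVC grows stunted and shallow-rooted, for unknown reasons, and some clays that wick well leave plants necrotic or dead. Both problems need a plant to act on, however, and your columns have none. The water profile in the pipe is itself the thing you want.

Fill the bare pipes with 60% sand and 40% clay by volume, tapping as you go. Set the water table 2 cm below the mesh, saturate from above and cover. Let students record their profiles once readings stabilise, after about four days.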